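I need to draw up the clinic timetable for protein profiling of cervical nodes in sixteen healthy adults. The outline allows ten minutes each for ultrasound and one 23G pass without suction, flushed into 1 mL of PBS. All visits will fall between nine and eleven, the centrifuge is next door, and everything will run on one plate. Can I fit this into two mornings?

Time of day is the familiar scheduling concern, but the two-hour window largely takes care of it.

What the slot really fixes is a single attempt at a microlitre-scale sample, followed by heavy dilution. Under those conditions a lean collection sinks below the assay's floor, and no later care retrieves it. With one puncture each, I'd have nothing but first passes, which tend to give thinner, less consistent profiles than second passes. We might report that scatter as individuality. I can't say how large the penalty is, since few donors underlie it, or whether tissue loosening explains it.

So I'll confirm that consent covers two passes and a finger prick, and book four mornings of half-hour slots. Each visit needs a fresh needle into the same node, four separate 1 mL ice-cold flushes per aspirate, and a matching needle of blood as the carryover control. Then come five minutes at 400 g and separate freezing at −80°C. The plate gets the first flush of pass two, with redness noted but no rebooking for colour alone.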